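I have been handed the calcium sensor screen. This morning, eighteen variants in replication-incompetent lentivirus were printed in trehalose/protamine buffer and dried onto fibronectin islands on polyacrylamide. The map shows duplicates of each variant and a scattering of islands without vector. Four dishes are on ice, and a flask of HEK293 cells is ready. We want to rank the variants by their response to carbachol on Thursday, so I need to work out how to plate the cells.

The ranking depends on each island expressing only its own variant. My instinct is to wash off loose vector first and spare cells later, but I will skip both washes. Dried vector appears to stay largely where it was printed and transduce whatever lands there. A rinse could sweep it, or loosely attached cells carrying it, onto the next island, making a poor sensor look better than it is.

So today I will gently add cells in complete medium to the unrinsed dishes, aiming for about 40% confluence. They will sit still for 30 minutes at room temperature, then travel smoothly to 37 °C and 5% CO₂ in that same medium. Spare cells need no removal because the polyacrylamide gives them nowhere to grow.

After two to three days, I will divide fluorescent cells by total cells on the vector-free islands. That check matters because the evidence against rinsing is qualitative and the mechanism untested. If the fraction is high, I will look first at my pipetting and at overgrowth.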